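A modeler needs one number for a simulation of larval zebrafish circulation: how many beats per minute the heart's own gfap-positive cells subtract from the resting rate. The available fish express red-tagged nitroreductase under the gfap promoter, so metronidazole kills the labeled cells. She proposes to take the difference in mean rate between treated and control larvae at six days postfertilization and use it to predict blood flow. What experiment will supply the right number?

Start from what the drug reaches. The promoter is active in the heart and central nervous system, and a bath exposes both. Treating effects as additive for simplicity,

treated rate − control rate = H + N + T,

where H comes from cardiac cell loss, N from neural loss and T from drug toxicity. The model needs H, and extra replicates cannot separate it from the sum.

To limit N, inject 10 mM metronidazole, kept dark, into the caudal vein on days 3 to 5. Retain only larvae with lower cardiac and unchanged retinal fluorescence relative to DMSO-injected siblings. This removes the cardiac cells and raises the rate without detectable retinal loss. Because that sparing is inferred from limited intensity measurements in possibly preselected fish, N cannot simply be set to zero.

A second contrast removes both N and T. In separate, undrugged larvae on day 5, laser-ablate the cardiac gfap-positive cells, aiming at gfap-negative heart sites in controls. On day 6,

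ablated rate − laser control rate ≈ H.

Expect the two contrasts to be positive and close. Enter the screened injection estimate in the simulation once the laser estimate agrees.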